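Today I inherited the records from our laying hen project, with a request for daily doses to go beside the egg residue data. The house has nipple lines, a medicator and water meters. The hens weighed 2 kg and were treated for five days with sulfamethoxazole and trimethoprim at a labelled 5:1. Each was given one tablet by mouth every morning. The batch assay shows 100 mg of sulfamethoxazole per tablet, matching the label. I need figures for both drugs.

Can I get trimethoprim from the ratio? I would distrust that if the product had been mixed into a concentrate and sent through the medicator. Trimethoprim dissolves poorly, and most of it can go missing before the nipples while the sulfonamide looks fine. In that case I would need both drugs assayed where the hens drank.

But these hens were given tablets. Each swallowed the two ingredients in a single unit, with no tank or pipe in which they could part company. The ordinary calculation holds, and I can put the water meter readings aside.

Sulfamethoxazole comes to 100 mg divided by 2 kg, or 50 mg/kg per day. At 5:1, each tablet carries 20 mg of trimethoprim, which makes 10 mg/kg per day. I will run the same sum with individual weights and look through the daily sheets for any rejected tablets. The table will call these administered doses and state that trimethoprim comes from the labelled content. I have no reason to order another assay.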